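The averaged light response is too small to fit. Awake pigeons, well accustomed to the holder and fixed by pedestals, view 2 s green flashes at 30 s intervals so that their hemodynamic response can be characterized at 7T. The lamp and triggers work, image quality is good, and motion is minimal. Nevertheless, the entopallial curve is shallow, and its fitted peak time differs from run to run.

**Likely cause:** The birds may be asleep. Calm pigeons with nothing to anticipate close their eyes in the dark. Check with an MR-compatible camera, since the signal lost this way has not been established. Excluding affected trials may leave too few.

**Remedy:** Attach a drink to each flash.

1. Obtain approval to withhold water overnight, and provide it freely after the session.
2. Leave the lower jaw free and confirm that the bird drinks from a receptacle at its beak tip.
3. Supply about 0.2 ml during every flash, draining it after 1 s. The bird need not earn it.
4. Follow drinking with a piezoelectric sensor beneath the jaw, subtracting a reference sensor to remove scanner interference. Pauses suggest sleep or satiety.
5. Select entopallial voxels from the first run and fit only later runs.

**What to expect:** Look for a peak of roughly 1% near 5 s, with negligible added head motion. Drinking activates the nucleus basalis and rewarded cues recruit many other areas, so stay within primary visual tissue and describe the response as light plus water.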